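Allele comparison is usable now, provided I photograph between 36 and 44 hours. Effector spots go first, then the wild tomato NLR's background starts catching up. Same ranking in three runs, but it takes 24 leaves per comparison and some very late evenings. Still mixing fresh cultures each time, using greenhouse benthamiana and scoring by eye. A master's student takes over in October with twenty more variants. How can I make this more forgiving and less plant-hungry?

I'd work on removing the NLR's background, since that is what creates the narrow window and probably much of the need for replication. Start by lowering the receptor dose. Try its strain at OD600 0.02, 0.05, 0.1 and 0.2, with and without effector at 0.3, keeping the total constant with an empty-vector strain and omitting any p19. You want effector spots dead and receptor-only spots still green on day four.

Run the same pilot on a few Nicotiana tabacum plants. Background activity often differs between hosts, and a tobacco leaf holds a dozen or more spots, so this could solve both problems without cloning. Include the effector alone, because tobacco may recognise it. If neither host separates the responses, try a weaker promoter such as nos, then estradiol induction, before building all twenty variants.

If your NLR belongs to the NRC-dependent clade, also request nrc2/3/4 knockout seed now. A foreign sensor can activate benthamiana's NRC helpers without effector, and a weaker promoter may not stop it. If the background disappears in the knockout, add back tomato NRCs singly there, starting with NRC2. Not every pairing is quiet, so look for one that kills only with both receptor and effector, and co-deliver it in the knockout for the screen.

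Next, replace scoring by eye with a measurement. Red fluorescence imaging of cell death or chlorophyll Fv/Fm works on whole leaves if you can borrow an imager. Otherwise, float six rinsed discs on 2 mL water and measure conductivity relative to the total after boiling. Use four- to five-week-old plants and the same two leaf positions, and keep them at a steady 22 °C or so after infiltration, since greenhouse temperature swings shift HR timing.

For the screen, put a reference allele on every leaf, pair each variant with its no-effector control and rotate positions. Start with six to eight leaves across at least three plants, and reserve heavier replication and blots for close calls and apparent nulls. Subsampling your three existing runs will show how few leaves preserve the ranking. Keep mixing fresh cultures, but start them from single-use glycerol aliquots on a fixed schedule.

Meanwhile, infiltrate at 5 pm, which puts your present window between 5 am and 1 pm two days later, with 40 hours at 9 am. In October, have the student reproduce your known ranking blind before starting on the new variants.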